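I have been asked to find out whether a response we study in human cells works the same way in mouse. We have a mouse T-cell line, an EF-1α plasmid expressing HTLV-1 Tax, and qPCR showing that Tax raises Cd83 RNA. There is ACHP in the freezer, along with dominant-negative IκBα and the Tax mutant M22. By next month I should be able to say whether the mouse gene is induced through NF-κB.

The obvious move is to add ACHP, watch induction disappear, and confirm with the two constructs. But in human T cells NF-κB keeps Tax stable, so all three could just be removing my inducer. That can happen even with EF-1α driving steady Tax mRNA. Reports differ between labs, and I can't assume mouse cells behave alike, so I need to look.

I'll split each harvest between qPCR for Cd83 and Tax and a Tax western in its linear range. If the protein drops, I'll transfect decreasing amounts of wild-type plasmid into untreated cells, topping up with empty vector, and plot Cd83 induction against measured Tax. Simply dividing by band intensity would assume a proportional response.

For each blocked or mutant sample, I'll read off the fold change expected at its Tax level and calculate (observed − 1)/(expected − 1). Near one, Tax loss could explain everything. Well below one, NF-κB probably has a further role. If the expected induction is itself near baseline, I can't tell.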